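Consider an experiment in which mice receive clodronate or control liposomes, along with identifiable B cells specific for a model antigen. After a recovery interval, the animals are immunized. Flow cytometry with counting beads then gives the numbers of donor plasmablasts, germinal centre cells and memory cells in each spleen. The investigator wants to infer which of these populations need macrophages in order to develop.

Let B be the number of B cells in a spleen, and f the fraction belonging to one donor subset. The subset count is N = B × f. Comparing treated with control mice gives:

Fold change in N = fold change in B × fold change in f.

Clodronate can sharply lower B, even when immunization is delayed eight days. That factor enters every subset count. If B falls to a quarter and donors follow it, an unaffected subset appears fourfold reduced, and a twofold defect appears eightfold.

To isolate the response, write N = B × d × r, where d is the available donor precursors per B cell and r is the subset's yield per precursor. Then N ÷ B = d × r. Provided treatment leaves d unchanged, this ratio reveals the change in yield. The procedure follows.

1. Measure and report B and total lymphocytes. Include CD138-positive cells with reduced CD19 so that B contains plasmablasts.

2. When B falls, make 100 × subset events ÷ B cell events the main outcome. If donors contribute substantially to B, use host cells so the response does not drive its own denominator.

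3. Estimate d in unimmunized recipients of each treatment. Its constancy is an assumption, and observations are inconsistent across laboratories. Equal frequencies support step 2. Equal donor counts mean B × d is constant, so N already reflects yield. If neither holds, divide N by the treatment's mean unimmunized donor count.

4. Calculate 100 × subset events ÷ all donor events. Uniform loss cancels here, so a decrease alongside a lower normalized value supports selectivity.

5. Take logarithms, because the effects multiply, and compare treatments with experiment as a block. Display individual mice beside pool size and donor composition.

N remains suitable when B is unchanged or total production is the question.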